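A microscopist would naturally assume that a membrane dye outlines all of a cell's membrane. Yet DiI can fill poorly the fine tubules induced by an overexpressed membrane protein, possibly because it favors some membranes over others. The tubules seem fewer and shorter than the protein's own fluorescent tag shows them to be. In general, a label proven on the ordinary form of something may miss an unusual form.

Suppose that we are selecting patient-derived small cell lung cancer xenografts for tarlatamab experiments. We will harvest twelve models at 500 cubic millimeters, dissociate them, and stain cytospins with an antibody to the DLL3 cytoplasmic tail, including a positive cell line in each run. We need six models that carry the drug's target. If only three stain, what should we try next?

This screen also asks one probe to find all versions of its target, so an unfamiliar version would pass for absence. The antibody corresponds to the dye, and DLL3 with an altered tail to the tubules. Since tarlatamab binds extracellularly, usable models could be discarded. Native DLL3 has no fluorescent tag for comparison, so we need a second epitope.

In patients' circulating tumor cells, tail splicing changes can apparently give negative stains in responsive disease, while control lines look normal. Treat this as a possibility to test in xenografts.

1. Log each negative as "cytoplasmic epitope not detected".
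2. Stain unpermeabilized cells for the extracellular domain, preferably at the drug's binding site.
3. Sequence the tail-encoding region of the human transcript beside that of a positive model.
4. Reconsider models with surface staining, and classify as low expressers those with neither stain and little transcript.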